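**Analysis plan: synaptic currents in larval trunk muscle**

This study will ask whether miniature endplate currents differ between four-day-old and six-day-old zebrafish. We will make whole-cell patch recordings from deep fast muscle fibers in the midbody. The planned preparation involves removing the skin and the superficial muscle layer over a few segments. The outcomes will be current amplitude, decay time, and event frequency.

The target fibers lie beneath the superficial slow muscle, and a patch pipette must touch their membrane to seal. That determines the preparation. Muscle dissection is needless when the aim is to load midbody motor neurons with AM calcium dye at these ages, since an hour's bath on skinned, intact muscle labels most of those nearby. Our measurement involves no such loading, and the overlying layer physically obstructs the electrode, so the usual dissection is appropriate.

1. We will anesthetize each larva, pin it on its side through the notochord, and peel the skin from the upper flank.
2. We will remove the superficial fibers over the chosen segments by gentle suction through a wide pipette, using the same segments at both ages.
3. We will perfuse extracellular solution containing a sodium channel blocker, so that the recorded events reflect spontaneous release without action potentials.
4. We will identify fast fibers by their depth and oblique orientation, passing over any that look swollen or torn.
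5. We will form a gigaohm seal, break in, and record for a fixed period. Holding potential, solutions, and temperature will be the same for both groups.
6. We will monitor series resistance and leak, and exclude recordings that exceed limits set before data collection.
7. An analyst unaware of age will detect events using one set of criteria and calculate each fiber's median amplitude, median decay time, and event frequency.
8. We will estimate the age difference in each outcome, with its confidence interval, using a mixed model with larva as a random effect. This accounts for the dependence among fibers from one animal.

We will remove the superficial muscle as planned and patch the fast fibers beneath it.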